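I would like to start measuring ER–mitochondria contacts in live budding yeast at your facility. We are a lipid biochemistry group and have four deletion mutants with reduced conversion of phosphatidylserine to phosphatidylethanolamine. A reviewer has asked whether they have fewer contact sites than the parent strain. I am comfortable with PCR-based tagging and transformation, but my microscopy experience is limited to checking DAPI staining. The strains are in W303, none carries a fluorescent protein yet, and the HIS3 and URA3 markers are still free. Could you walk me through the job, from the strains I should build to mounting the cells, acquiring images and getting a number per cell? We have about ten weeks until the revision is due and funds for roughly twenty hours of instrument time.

I'd count fluorescent spots of ERMES, the main ER–mitochondria tether, which fits your time and budget. In the parent and all four mutants, tag Mdm34 at its C terminus with GFP or mNeonGreen using HIS3, and integrate mitochondrially targeted mCherry using URA3. Keep two PCR-verified clones each, and check that tagging doesn't worsen growth on glycerol. Allow four weeks for strains, one for a pilot and three for imaging and analysis, leaving two spare.

Grow cells at 30°C in synthetic complete medium to OD600 0.4 to 0.6, matching your lipid assay's carbon source. Add adenine to 100 mg/L, because ade2 W303 accumulates fluorescent pigment. Coat a #1.5 glass-bottom dish with 1 mg/mL concanavalin A, rinse, settle cells for ten minutes, then replace the liquid with fresh medium. Image within half an hour.

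Book four hours for training and the pilot, then three four-hour sessions, each with fresh cultures of all five strains, keeping four hours in reserve. Use a spinning disk, or widefield with deconvolution, and a 100× oil objective. Start with 100 to 200 ms exposures and 0.3 µm steps through 7 µm, taking both colours at each plane. Avoid saturation, keep settings identical and choose fields in brightfield. Collect about 100 cells per strain per session.

In Fiji, outline cells and count spots on or touching mitochondria with 3D Objects Counter. Set one threshold using untagged cells as background, and check it against twenty cells counted blind. Expect a handful per cell. Report spots per cell and per mitochondrial volume, plus brightness. Compare mutants with the parent using the three culture means, by ANOVA blocked by day with Dunnett's test.

Call the result ERMES foci, since it doesn't measure contact area or other tethers. Confirm any difference with C-terminally tagged Mdm12, or electron microscopy if the reviewer insists. Mdm12 is a safer choice than the ER subunit Mmm1, which when tagged can form spots away from mitochondria in some cells, and these could be mistaken for contacts. Unchanged counts would also answer the question, and would make Psd1 levels and activity worth checking.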